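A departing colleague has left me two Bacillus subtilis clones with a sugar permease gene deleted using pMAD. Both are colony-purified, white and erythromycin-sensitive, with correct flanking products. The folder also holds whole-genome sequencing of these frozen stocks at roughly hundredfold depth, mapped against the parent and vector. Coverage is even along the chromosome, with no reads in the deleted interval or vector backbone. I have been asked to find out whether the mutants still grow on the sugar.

A hasty review would label these clones unverified because the folder contains no PCR from inside the gene. That would delay the work over a question that has already been answered.

I would want that PCR if I had only the plates and flanking products. Integration and excision can leave some clones with a copy of the target at another locus, invisible to both checks. An expressed permease copy could then support growth and lead me to dismiss the gene.

Here, though, the reads come from the whole genomes of the stocks I will use, and the reference still contains the permease gene. A copy anywhere in either clone would have contributed reads that mapped to the deleted interval. There are none at about hundredfold depth, so the sequence is absent. The flanking products confirm the intended edit, and the lack of backbone reads confirms plasmid loss.

I will streak both mutants and the parent today, then compare growth in minimal medium containing the test sugar, with a separate carbon source as a control.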